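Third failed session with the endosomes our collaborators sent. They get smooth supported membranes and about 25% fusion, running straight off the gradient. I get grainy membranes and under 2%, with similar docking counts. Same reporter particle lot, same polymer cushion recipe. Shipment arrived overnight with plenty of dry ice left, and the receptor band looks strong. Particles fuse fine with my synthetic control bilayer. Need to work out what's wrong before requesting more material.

My best bet is freezing. Your collaborators use their endosomes straight off the gradient, while yours froze on dry ice. Thawed endosomes can form grainy membranes that dock particles normally but barely fuse, possibly because they no longer spread into a proper bilayer. A strong band only shows that the receptor is present, and your synthetic control largely clears the particles and trigger.

Ask them to split their next routine prep and test it fresh, after overnight storage on wet ice, and after freezing exactly as yours was. If only the frozen portion fails, you have the answer without another shipment. A portion snap-frozen in about 250 mM sucrose is worth including, though it may fail too.

Next most likely is a buffer difference. Leftover gradient medium or osmotic mismatch can hinder rupture, and CO2 from dry ice can acidify samples in poorly sealed tubes. Check a thawed aliquot's pH and match their deposition buffer. If all their portions work, compare glass cleaning and the ratio of endosomes to helper liposomes.

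Meanwhile, you can thaw an aliquot quickly, spin out clumps at about 2,000 × g for 2 minutes, and sonicate briefly with helper liposomes, but don't count on a rescue. Poor FRAP recovery points to failed membrane formation, while good recovery without fusion suggests protein damage.

Unless their test points elsewhere, request the next batch unfrozen on wet ice, marked "do not freeze". Keep it at 4 °C and plan to finish within two weeks of isolation. Expect a modest decline in fusion, so check membrane appearance and control fusion on arrival and every session. If the material doesn't survive shipping, isolate locally or take your particles to their lab.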